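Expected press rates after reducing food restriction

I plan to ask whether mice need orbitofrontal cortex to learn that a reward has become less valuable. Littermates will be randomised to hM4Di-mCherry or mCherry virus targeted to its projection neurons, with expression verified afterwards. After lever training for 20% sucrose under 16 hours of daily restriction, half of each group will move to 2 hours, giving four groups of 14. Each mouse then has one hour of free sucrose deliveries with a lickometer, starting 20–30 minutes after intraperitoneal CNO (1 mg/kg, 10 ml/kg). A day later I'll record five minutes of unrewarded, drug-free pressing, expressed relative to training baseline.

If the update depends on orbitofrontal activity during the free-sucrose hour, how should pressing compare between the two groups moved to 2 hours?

The hM4Di mice should press more, relative to baseline, than the mCherry mice. Controls taste sucrose while less hungry, learn that it is worth less and reduce their pressing, whereas inhibited mice retain its old value.

CNO, or clozapine formed from it, could conceivably affect licking or learning by itself. However, both groups receive the same modest dose, so that would not create a difference between them, and testing is drug-free a day later. The lickometer also shows whether they sampled the sucrose similarly.

The prediction holds: controls moved to 2 hours should reduce pressing, while hM4Di mice should stay close to their 16-hour counterparts.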